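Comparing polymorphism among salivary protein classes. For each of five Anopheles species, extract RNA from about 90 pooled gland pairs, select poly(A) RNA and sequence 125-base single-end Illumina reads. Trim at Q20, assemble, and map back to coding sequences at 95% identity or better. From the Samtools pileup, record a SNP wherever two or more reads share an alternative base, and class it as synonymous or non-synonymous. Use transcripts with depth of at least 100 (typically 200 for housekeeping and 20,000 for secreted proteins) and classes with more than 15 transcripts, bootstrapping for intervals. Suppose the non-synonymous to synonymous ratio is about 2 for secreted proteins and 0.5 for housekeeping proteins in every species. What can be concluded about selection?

Suppose the apparent selection later proved false, despite quality trimming, narrow bootstrap intervals and agreement among five species. The step none of these checks examines is the two-read rule, whose meaning changes with depth.

Q20 trimming leaves errors, and reverse transcription and PCR add more. At a rough error rate of 0.1% per base, depth 200 gives 0.2 erroneous reads per site, and the chance that two share an alternative base is about 0.6%. Depth 20,000 gives about 20 erroneous reads per site, so virtually every site passes. Even a tenfold lower error rate would yield false calls at roughly a third of the deep sites, far above plausible true polymorphism.

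Random coding changes are non-synonymous about three times as often as synonymous, or somewhat less with transition bias. Errors therefore push the count ratio towards 2 to 3, while shallow housekeeping transcripts retain more of the low ratio left by purifying selection. The reported contrast is just what this artefact predicts. Bootstrapping resamples the bias, and every species reproduces it.

No difference in selection can be concluded, and the secreted ratio most likely reflects errors. Even a genuine count ratio of 2 would not establish positive selection, since neutrality gives about 3. Variants should be recalled after downsampling both classes to equal depth, with a frequency threshold of several percent and an error-aware caller, then normalised per synonymous and non-synonymous site. A surviving excess could reflect relaxed constraint or diversifying selection, and separating those would need further evidence, such as a McDonald-Kreitman comparison with divergence.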